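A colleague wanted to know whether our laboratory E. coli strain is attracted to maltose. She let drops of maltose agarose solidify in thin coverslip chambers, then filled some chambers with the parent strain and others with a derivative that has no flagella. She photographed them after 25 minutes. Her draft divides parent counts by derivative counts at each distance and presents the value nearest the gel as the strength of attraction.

That value is the least trustworthy point on her curve. Cells without flagella can be almost absent next to a precast plug, reaching their bulk density only farther out. The likely, though untested, reason is that filling leaves a still layer of cell-free liquid, which only swimmers cross within the assay. As her denominator approaches zero, even an indifferent strain looks strongly attracted.

She should replace it with two swimming baselines: the parent beside buffer agarose, and a motile mutant lacking the Tar receptor beside maltose. For each condition, she should photograph opposite sides of about four plugs at 25 minutes. She should then count in strips no wider than 10 µm, starting at the gel itself, scale each profile to its far plateau, and divide the test profile by each control.

Her existing derivative images can supply the gap width, taken where density reaches half the plateau. If the same gap appears immediately around buffer agarose and swimmers enter it, that supports a loading effect.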